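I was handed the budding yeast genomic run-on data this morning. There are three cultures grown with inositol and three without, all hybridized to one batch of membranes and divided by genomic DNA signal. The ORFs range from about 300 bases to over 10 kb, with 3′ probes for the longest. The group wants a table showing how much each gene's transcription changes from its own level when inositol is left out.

Does length need attention here? It would if I were ranking genes against one another by rate. Run-on signal falls with ORF length more steeply than Pol II ChIP does, even after genomic DNA normalization, and I would then subtract the gap between their length curves within each probe design.

But every entry in this table compares a gene with itself, on the same probe. A constant bias multiplies both values and cancels. I'll normalize and average the replicates as usual, then report log2(without inositol/with inositol) and its uncertainty, with no length correction.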